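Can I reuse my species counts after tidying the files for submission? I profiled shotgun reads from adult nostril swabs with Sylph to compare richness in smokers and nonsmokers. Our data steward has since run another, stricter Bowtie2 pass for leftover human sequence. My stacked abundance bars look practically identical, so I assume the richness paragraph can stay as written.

Recount under both filters. Very-sensitive-local, unpaired Bowtie2 can lower richness by roughly two-thirds, even in precleaned files. Mostly rare species disappear, so abundance bars and viral simulations can miss it.

Against T2T-CHM13, run default end-to-end alignment and, separately, `--very-sensitive-local` with mates unpaired, keeping only intact surviving pairs. Profile identically and compute 1 − (sensitive count / default count) per swab. Your loss may differ, since evidence covers only nasal Sylph profiles. Test smoking within each version and publish both, because the missing species could be real or spurious.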